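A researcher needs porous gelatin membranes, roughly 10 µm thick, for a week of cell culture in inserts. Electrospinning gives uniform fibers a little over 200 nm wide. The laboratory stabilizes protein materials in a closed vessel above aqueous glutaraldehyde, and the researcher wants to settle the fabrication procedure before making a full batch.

**1. Why is treating a framed sheet not enough?**

The vapor carries water that can thicken and merge gelatin fibers. Frames only help handling, while weaker crosslinking leaves fibers that dissolve too soon.

**2. What should the researcher do instead?**

Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers, spin the gelatin on top, and store the stack desiccated. In a fume hood, enclose it over 25% glutaraldehyde for 90 minutes at room temperature. Clamp it into the insert dry, with gelatin on the seeding side. Dissolve the PVP by immersion, quench for four hours in 2 M glycine, wash twice in buffered saline, and equilibrate in medium.

**3. If the underside becomes a film during exposure, has the procedure failed?**

No. PVP normally collapses, apparently taking up moisture while the gelatin keeps its shape, and the film remains soluble. This explanation is inferred and the benefit is unquantified, so include an unbacked control. Image both faces and measure about 100 gelatin fibers before and after crosslinking.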